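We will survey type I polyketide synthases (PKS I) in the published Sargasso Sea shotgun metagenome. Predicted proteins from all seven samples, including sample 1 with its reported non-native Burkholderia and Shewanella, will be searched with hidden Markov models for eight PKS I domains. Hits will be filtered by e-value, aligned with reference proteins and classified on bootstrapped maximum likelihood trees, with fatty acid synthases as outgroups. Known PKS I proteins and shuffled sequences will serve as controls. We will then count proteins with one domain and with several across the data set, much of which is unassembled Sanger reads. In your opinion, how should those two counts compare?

Let's start by drawing a PKS I protein next to a read. A ketosynthase domain is roughly 420 amino acids, an acyltransferase roughly 300, and a whole module usually well over 1,000. A Sanger read of around 800 bases encodes at most about 270. Shearing and sequencing have therefore cut these multidomain proteins into pieces that usually show part of just one domain. We can get two when a read spans a boundary or covers small neighbouring domains, but both must retain enough sequence to pass our e-value filter. Longer strings of domains need assembled sequence.

Next we consider what came in with sample 1. Its Burkholderia and Shewanella were abundant enough to assemble well, so they could supply a disproportionate share of long proteins, including PKS-like polyunsaturated fatty acid synthases. Could they reverse our comparison? They would have to contribute more multidomain proteins than all the single-domain fragments across seven samples. A few bacterial genomes are unlikely to do that, particularly as assembly collapses their many reads into a few genes. They could inflate the apparent marine repertoire, so we should report sample 1 separately, but they cannot readily explain hits in the other six.

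We also have stand-alone fatty acid enzymes that resemble PKS domains and could pad the single-domain count. Our trees should remove most of these, and fragmentation would produce the same ordering even with perfect classification.

So we should expect proteins with one detected domain to greatly outnumber those with several, probably by severalfold or more as a rough estimate. The multidomain minority should be concentrated in assembled contigs, quite possibly those from sample 1. We should read that excess mainly as a consequence of fragment length, and it would not show that marine PKS I enzymes naturally have only one domain.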